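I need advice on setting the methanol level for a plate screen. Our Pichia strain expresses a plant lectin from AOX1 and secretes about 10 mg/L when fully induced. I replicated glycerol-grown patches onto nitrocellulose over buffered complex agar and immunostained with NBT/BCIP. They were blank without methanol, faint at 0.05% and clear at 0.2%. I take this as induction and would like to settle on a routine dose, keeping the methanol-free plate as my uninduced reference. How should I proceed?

Your reading is sound, and you can keep that reference. Methanol-free plates become misleading with strong secretors, around a gram per liter, whose uninduced output may be enough to saturate the stain. Your strain makes about a hundredth of that, and its uninduced patches are blank. An ordinary titration will do the job.

1. Grow fresh, evenly sized patches on glycerol. Include the usual empty-vector strain to check for staining unrelated to the lectin.
2. Replicate onto nitrocellulose over the same agar with 0, 0.01, 0.05, 0.1, 0.2, 0.3, 0.5 and 1% methanol. Prepare duplicate plates so that one uneven transfer does not decide the dose.
3. Incubate everything for the same time and at the same temperature. House the methanol-free plates separately so that vapor cannot induce them.
4. Rinse the cells away thoroughly before adding antibodies, because yeast phosphatases also produce color from NBT/BCIP.
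5. Stain the membranes as one batch. Watch from the moment the substrate goes on, and stop them all together when induced patches are distinct and the background is still pale. Record that time for future lectin blots.
6. Compare each dose with the methanol-free reference, and read the added color as induction. Should the empty-vector patches darken, check the washing and antibody specificity before scoring.
7. Adopt the lowest dose that gives clear, even staining on both duplicates. From what you describe, it will probably be 0.2–0.3%.
8. Run the screen at that dose, with the uninduced reference and the empty-vector strain in each batch.

The highest doses may look alike, which does not affect your choice. If you later need to know whether they give equal expression, compare serial dilutions of supernatants from density-matched cultures by Western blot.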